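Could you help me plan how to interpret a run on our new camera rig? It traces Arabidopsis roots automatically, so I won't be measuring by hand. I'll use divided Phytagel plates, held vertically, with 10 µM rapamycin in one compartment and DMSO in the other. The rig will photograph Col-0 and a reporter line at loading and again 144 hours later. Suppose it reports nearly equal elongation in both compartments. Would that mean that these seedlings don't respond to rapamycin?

No, responsive Col-0 would give you that very result. On this medium and dose, its roots slow for a day or two and then recover, so two photographs taken 144 hours apart reveal almost nothing, however accurate the tracing.

Set the rig to take an image every 24 hours, and put 0.1% DMSO in both compartments. The recorded tip positions will serve in place of pen marks. Export the growth between consecutive images, since cumulative length blurs recovery. For each line and interval, divide mean growth in the drug compartment by mean growth in the solvent compartment.

An initial drop followed by a climb towards 1 means that the seedlings responded and the total diluted it. Expect that in Col-0, and check the reporter line separately. A ratio that stays down can be summarised by total growth.

To compare the two lines, first confirm that the early drop is large and repeatable enough to tell them apart. If it is, try the same first day or two for both, and report that early response together with the full time course.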